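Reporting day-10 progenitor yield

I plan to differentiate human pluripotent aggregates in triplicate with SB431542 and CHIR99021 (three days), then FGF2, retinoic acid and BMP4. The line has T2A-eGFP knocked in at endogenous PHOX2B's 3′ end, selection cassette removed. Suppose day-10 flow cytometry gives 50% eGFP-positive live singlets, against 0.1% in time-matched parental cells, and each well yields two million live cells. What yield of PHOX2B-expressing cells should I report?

Counting fluorescent cells as expressing cells works best when the reporter shares the gene's regulation and expression is recent or sustained. The question is whether this line and time point meet those conditions.

Leakiness could inflate the count, and parental cells would not reveal it, since they control only for autofluorescence. However, leakiness is mainly a problem of promoter fragments, random integrations and retained selection cassettes. Here eGFP has no promoter of its own, the cassette is gone, and ribosomes reach T2A-eGFP by first translating PHOX2B. Independent expression would have to light up a substantial share of the culture to matter, which is implausible for a correctly targeted allele.

Because eGFP has a half-life of roughly a day, it could also linger after PHOX2B switches off, while newly expressing cells may still be dim. At day 10 of this autonomic or enteric neural crest induction, PHOX2B is being switched on and is generally maintained, so both errors should be small.

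The yield to report is about one million live PHOX2B-expressing cells per well at day 10, or 50% of two million, as measured by the PHOX2B-T2A-eGFP reporter. Subtracting the 0.1% background removes only about 2,000 cells and leaves the rounded figure unchanged.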